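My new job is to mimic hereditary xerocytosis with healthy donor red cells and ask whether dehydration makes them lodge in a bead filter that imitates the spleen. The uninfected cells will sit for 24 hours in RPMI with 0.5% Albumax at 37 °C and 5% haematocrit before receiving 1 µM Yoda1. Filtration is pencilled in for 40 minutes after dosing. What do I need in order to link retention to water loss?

Above all, I need cells that have actually lost water. At 40 minutes they will have undergone a calcium rise and a shape change, but detectable dehydration in this medium takes around 6 hours. I could wrongly blame water loss for early retention, or wrongly dismiss it if the cells pass through.

I'll filter at 6 and 24 hours, with a parallel DMSO culture for each, and measure osmotic fragility on every suspension as it goes onto the beads. A curve displaced toward lower tonicity indicates dehydration. If I keep the 40-minute run, it needs its own curve, since tomorrow's cannot describe today's cells. Overlap then could still conceal a small change.

To check my stock and assay, I'll give fresh, washed cells at 2.5% haematocrit 1 µM Yoda1 or DMSO in buffered saline with 2 mM calcium. Half an hour at 37 °C is enough there.

I am moving the main filtrations to 6 and 24 hours, and will call cells dehydrated only when their own sample shows it.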